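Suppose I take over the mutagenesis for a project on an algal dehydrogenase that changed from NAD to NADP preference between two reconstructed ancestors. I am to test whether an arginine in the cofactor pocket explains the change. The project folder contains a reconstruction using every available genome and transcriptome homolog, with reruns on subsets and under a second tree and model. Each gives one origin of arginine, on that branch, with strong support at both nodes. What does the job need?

My first question is whether the arginine belongs on this branch, because a mutant can't tell me that. In flowering-plant salicylic acid methyltransferases, a substitution to a recurrent residue reproduces an ancestral shift but leaves the branch when sampling is denser. The likely reason is that a sparse tree merges several later gains into one early event.

This folder already covers that concern. All available homologs are included, the arginine arises once, and its position holds across subsets, trees and models. I have no omitted sequences to add and no sign of separate gains, so I can go straight to the bench.

I'll put arginine into the older ancestor and revert it in the younger one. Then I'll purify both mutants alongside both parents and compare catalytic efficiencies with NAD and NADP, using independent preparations.

If arginine reproduces the shift, I'll report it as a likely historical cause, keeping "likely" because the ancestors are inferred. If it doesn't, I'll test the other replacements on the branch.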